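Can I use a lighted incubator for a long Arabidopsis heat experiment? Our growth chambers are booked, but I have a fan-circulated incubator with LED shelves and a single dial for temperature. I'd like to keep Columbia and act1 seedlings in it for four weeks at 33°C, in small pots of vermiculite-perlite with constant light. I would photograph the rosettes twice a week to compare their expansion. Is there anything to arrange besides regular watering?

Yes, arrange humid air. Above roughly 32°C, these lines need about 80% relative humidity or more for sustained growth, although that figure is a rule of thumb from experience. An incubator that heats room air will usually fall far short, so stalled rosettes wouldn't prove heat sensitivity.

Before buying equipment, grow a few seedlings of both lines for four weeks at 33°C in three groups: normally watered in incubator air, sub-irrigated in incubator air, and normally watered at 80% or more under vented covers. Log temperature and humidity in each group and count new leaves.

If all grow equally, forget humidifying. If sub-irrigation rescues them, improve your watering. If none grows, turn the temperature down. If only the humid group grows, use covers or a humidifier for the main run.

Are covers or a humidifier sure to work? No, neither is proven for this purpose, and covers can trap heat under lamps. Commit your main batch only when the pilot plants grow and the logger confirms the intended temperature and humidity at leaf level.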